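# Measure upstream hormones before crediting an inhibitor's target

In mice, an inhibitor of a downstream signaling step can raise the upstream hormone, so crediting every response to its target can mislead you. The salt-inducible kinase (SIK) inhibitor YKL-05-099 raises serum parathyroid hormone (PTH) within about an hour. Expect phospho-CREB at kidney enhancers of the vitamin D-activating gene to rise severalfold, much as after injected PTH. The structurally unrelated inhibitor SK-124 raises neither, making it the better bet for isolating SIK inhibition.

This isn't a like-for-like comparison, because the drugs also differ in selectivity, dose and vehicle. Broader kinase inhibition or YKL-05-099's acidic vehicle could contribute.

Still, the extra PTH is the likely reason for the phospho-CREB rise. PTH activates protein kinase A, which both phosphorylates CREB and inhibits SIKs, freeing the coactivator CRTC2. Both drugs recruit CRTC2 and induce the gene, but expect only a third to half of PTH's mRNA response.

This holds at the Cyp27b1 enhancers in young C57BL/6 mice after one intraperitoneal dose of YKL-05-099 (30 mg/kg in PBS with 25 mM HCl) or SK-124 (40 mg/kg in 15% hydroxypropyl-β-cyclodextrin). Check before relying on it for other genes, species or dosing schedules. Predicting from the intracellular pathway remains reasonable in cultures lacking the hormone's source.

Results differ between labs, so anyone dosing animals should measure PTH at 0.5, 1 and 3 hours and at harvest, against each drug's own vehicle at the same times. Flat PTH makes this confound unlikely, a rise with vehicle calls for changing vehicle or handling, and a drug-only rise calls for hormone blockade or another inhibitor.

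1. Include PTH itself, both inhibitors and their matched vehicles.
2. Measure hormones directly, because calcium and phosphate can stay normal while PTH rises. Include FGF23, which suppresses the gene and rises with both drugs.
3. Harvest kidneys for chromatin immunoprecipitation 30 minutes after PTH, because its enhancer phospho-CREB rise is over by one hour. For the inhibitors, one hour is workable for chromatin and three hours for mRNA. Other tissues need their own timing.
4. Immunoprecipitate CRTC2 to follow SIK inhibition, whether by drug or PTH, and phospho-CREB to follow upstream signaling. Divide treated by vehicle normalized read density, and inspect raw counts because low baselines inflate ratios.
5. Treat effects shared by both inhibitors as probably on-target, though possibly indirect, and those shared only by PTH and the PTH-raising drug as probably PTH-driven. To establish that PTH causes an effect, block the hormone or its receptor.

By default, start with SK-124, collect serum alongside tissue, and credit SIK inhibition only with effects that also appear without a PTH rise.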